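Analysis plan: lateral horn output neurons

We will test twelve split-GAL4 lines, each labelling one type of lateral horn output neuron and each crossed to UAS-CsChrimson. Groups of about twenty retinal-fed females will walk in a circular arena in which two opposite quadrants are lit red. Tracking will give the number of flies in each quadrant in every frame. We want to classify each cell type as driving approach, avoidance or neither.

**Reference genotype.** Every line will be compared with empty split-GAL4 crossed to the same CsChrimson stock, using both enhancerless hemidrivers at matching insertion sites. These flies can be reproducibly attracted to red light. A test against zero would credit all of that attraction to the neurons, so inert lines could appear attractive and aversive lines neutral. Empty conventional GAL4 will not be substituted, because it can lack the attraction. Evidence for the offset is limited and its cause is unsettled, so we will measure it ourselves.

**Collection.** Control and experimental groups will be interleaved daily, with identical rearing, retinal feeding and illumination. Any retinal-free groups will be supplementary. Acclimation, illumination, rest and swapped illumination will last 30 seconds each. The swap cancels positional preference only.

**Scoring.** The preference index is PI = (flies in lit quadrants − flies in dark quadrants) / total flies. Averaging the last five seconds of both lit periods will give one value per group.

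**Estimation.** The effect is ΔPI = mean line PI − mean control PI. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each genotype's standard deviation and n is its number of independent groups. We will use Welch tests with Holm correction across the twelve lines.

**Decisions.** A reliably positive difference will count as relative approach. A reliably negative one will count as relative avoidance, even if the line's own PI is exactly zero. We will declare no meaningful effect only if the difference's confidence interval lies within ±0.1, a margin fixed now. Other outcomes will be inconclusive. If control data are missing, we will report only how the flies were distributed.

**Verification.** We will overlay line and control time courses and check the baseline across days. A known effective driver will confirm that stimulation works. Hits will be retested with independent drivers, in a second arena where possible, and brains and nerve cords will be inspected for off-target expression.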